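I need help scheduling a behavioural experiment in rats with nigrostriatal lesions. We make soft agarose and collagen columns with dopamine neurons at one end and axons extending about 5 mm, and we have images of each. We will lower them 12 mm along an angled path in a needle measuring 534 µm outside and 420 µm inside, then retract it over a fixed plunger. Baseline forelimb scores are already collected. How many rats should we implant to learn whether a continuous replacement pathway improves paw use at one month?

Settle delivery before animal numbers. Your fixed plunger protects the column during release, but during descent brain can push into that bore and crush the tract lengthwise, even if it sits flush with the tip. Unchanged paw use might then mean that no pathway was ever laid down.

**Make a breakaway cover.** Cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside, and confirm that bare shaft remains above it for retraction. Close one end with an electric bag sealer and trim the seal to 0.5 mm. Make three lengthwise cuts through the seal for venting and tearing. Tune these in a gel phantom until the end stays shut going in and opens with a light pull.

**Change the surgery.** Load the end meant for the nigra nearest the tip and fit the sterile cover. Open the dura, descend the full 12 mm and clamp the needle rigidly. Lift the cover with forceps until the tip breaks through. Then hold the plunger on its own stationary arm and bring out needle and cover together.

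**Confirm what arrives.** The approach rests on sparse, qualitative observations, so euthanise a few rats straight after implantation. Cut roughly 2 mm slabs enclosing the trajectory, since thin sections can tear the graft. Immunolabel for about a week per antibody step, clear, and collect confocal stacks. Proceed only if the cell body and axon zones remain distinct and axons span the lumen as in your starting images. Intact agarose is insufficient.

**Then size the experiment.** Use your baseline variability and the smallest worthwhile improvement in a standard power calculation. If you need n rats with continuous tracts, provisionally implant about 2n, allowing for roughly half to lack full-length axons at one month. Check every graft at the end and report all animals. Give controls cell-free columns through the same covered needle, because the cover adds roughly 65% to the track's cross-section.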